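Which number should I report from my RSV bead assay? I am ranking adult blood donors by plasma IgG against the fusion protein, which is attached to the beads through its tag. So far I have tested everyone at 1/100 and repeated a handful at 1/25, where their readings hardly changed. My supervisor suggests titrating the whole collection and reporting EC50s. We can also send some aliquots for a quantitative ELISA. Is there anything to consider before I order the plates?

Your 1/100 readings may already do the job. A sample that stops getting brighter has reached its own plateau, which may sit orders of magnitude above or below another donor's. That height can carry information about antibody level. EC50 only locates the halfway point of each curve, so dividing every reading by a hundred would leave it untouched. It can therefore make weak donors look strong.

I would work through a subset first.

1. Pick donors ranging from dim to bright and run eight fourfold dilutions from 1/25. Put antigen-free beads in all wells.
2. Give each plate a dilution series of pooled positive plasma, so you can follow drift and calibrate to a reference standard.
3. Draw all the curves on one graph without normalizing them. If they reach one plateau and are mainly displaced sideways, EC50 is fine. If their heights are far apart, keep height in your readout and do not force a common top in the fit.
4. Subtract the antigen-free signal and find the area under each curve (AUC). To do that, average each pair of neighboring readings, multiply by their spacing in log dilution, and add the results. Use the same dilutions for everybody.
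5. Compute log(antigen signal / antigen-free signal) at 1/100, confirming that signals are near maximal and replicates agree. Stronger plasma can be noisier and may suppress the signal through a prozone effect.
6. Send the subset for ELISA and calculate its Spearman correlation with all three readouts. Look at the scatterplots too. If bright donors bunch at one bead or detector limit, dilute them further.

If the single dilution does as well as AUC, you can skip titrating the rest. Do run this check, because the evidence across platforms is thin and the reason for unequal plateaus is unsettled. Even good agreement only supports semiquantitative ranking, so twice the signal need not mean twice the antibody.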